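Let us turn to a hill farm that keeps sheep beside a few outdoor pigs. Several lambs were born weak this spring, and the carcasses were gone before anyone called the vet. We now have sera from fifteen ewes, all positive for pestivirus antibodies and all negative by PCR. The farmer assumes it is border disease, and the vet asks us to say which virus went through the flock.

We answer by comparing how well each serum neutralizes different viruses, and our most important decision is which viruses to offer it.

You might choose border disease virus, or BDV, bovine viral diarrhea virus, or BVDV, and one strain of classical swine fever virus, CSFV. That strain is usually genotype 1. But sheep infected with the CSFV-related Italian ovine pestivirus tend to neutralize genotype 1 more weakly than BDV, even while neutralizing genotype 2 powerfully. You would agree with the farmer, and nothing would warn you.

So, first, include both genotypes from the outset. Take Alfort/187 for genotype 1, and Diepholz and Catalonia01 for genotype 2, since those two can differ severalfold on one serum.

Second, add BVDV-1, BVDV-2 and two BDV strains, one from your area. Add the ovine virus too if anyone can supply it.

Third, titrate them together to endpoint, which may lie around one in thirty thousand.

Fourth, take each ewe's highest titer for each species. Never average the genotypes. Divide the winner by the runner-up, and look for at least four, with agreement among the ewes.

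Fifth, if genotype 2 stands fourfold or more above BDV and BVDV, suspect a CSFV-related ovine virus, however low genotype 1 is. Even a titer above that against the ovine virus does not prove swine fever, but the veterinary authority must exclude it.

Sixth, say probable BDV only when BDV outranks genotype 2 as well.

How do we check? A CSFV E2 blocking ELISA lends support but cannot distinguish CSFV from its ovine relative, and PCR on the 5′ untranslated region can also confuse them. So collect future placentas, fetuses or weak lambs, and sequence any viral RNA.

Do pursue that, because the evidence is slim. It covers only subgenotype 2.3 within genotype 2, specificity remains unmeasured, and older infections, mixed exposures or other related viruses may look different.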